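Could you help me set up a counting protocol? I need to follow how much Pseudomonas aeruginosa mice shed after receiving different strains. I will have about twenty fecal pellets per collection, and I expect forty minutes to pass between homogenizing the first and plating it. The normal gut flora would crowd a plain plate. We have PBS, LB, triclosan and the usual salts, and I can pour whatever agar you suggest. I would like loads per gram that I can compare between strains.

Most people would homogenize in PBS and plate on LB agar with triclosan, since the species is intrinsically resistant. Avoid that pairing. After about 30 minutes in PBS, many cells that are still viable can fail to form colonies on those plates, although neither treatment alone measurably lowers counts. Some strains lose little and others lose most of their colonies, which would distort your comparison. Plating density also seems to matter, so a fixed correction will not work.

1. Keep the PBS and pour Vogel–Bonner minimal (VBM) agar without triclosan. This choice matters most, because VBM selects through metabolism and recovers PBS-exposed cells.
2. Before collecting samples, grow three independent cultures of every strain. Process portions in PBS and in LB for your full forty minutes at your working temperature, then plate each on plain LB and VBM. Look for a selective-to-plain ratio near one.
3. Plate feces from uninoculated mice to confirm that their flora is suppressed.
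4. Weigh each experimental pellet and homogenize it in 1 mL of PBS.
5. Transfer 20 µL into 180 µL serially, and plate a recorded volume of several dilutions.
6. Confirm that colony numbers drop roughly tenfold per step.
7. Calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).

If you must use triclosan plates, do every wash, homogenization and dilution in LB broth, working quickly and keeping tubes cool to limit growth. That works for pure cultures but needs validating for feces, for example by comparing against VBM. If a confluent plate is followed by an almost empty one, repeat on VBM.

Do not skip step 2, since the evidence comes from a single laboratory and exposure times other than about half an hour are untested. The mechanism is unknown, so saline would need the same check.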